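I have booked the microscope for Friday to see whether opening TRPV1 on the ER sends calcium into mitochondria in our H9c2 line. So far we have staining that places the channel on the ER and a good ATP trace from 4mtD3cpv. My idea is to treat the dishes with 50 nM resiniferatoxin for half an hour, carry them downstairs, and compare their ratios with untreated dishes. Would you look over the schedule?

Make three changes. On Wednesday, transfect mito-R-GECO1, whose greater sensitivity matters more than having a ratio. Although 4mtD3cpv registers ATP, it can overlook the small matrix gain from a slow leak. On Friday, test doses reaching 10 µM, as nanomolar resiniferatoxin may leave ER channels shut. Finally, add the drug on the stage in Ca²⁺-free buffer, imaging every 5 seconds from baseline onward. Your half-hour wait could show a decrease where there was first an increase. Support for these conditions is limited, so run vehicle and matrix pH controls alongside.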